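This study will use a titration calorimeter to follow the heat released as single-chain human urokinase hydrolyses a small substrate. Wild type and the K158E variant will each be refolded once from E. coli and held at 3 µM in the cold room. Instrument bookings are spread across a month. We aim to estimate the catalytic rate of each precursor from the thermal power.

Heat from a nearly inactive precursor can come mostly from a trace of active enzyme in the cell. In refolded wild-type urokinase that trace grows, because two-chain enzyme activates the precursor, raising activity roughly tenfold over an uninhibited month at 4 °C. Measured K158E activity also edges upward despite its plasmin resistance. Simply averaging across bookings would therefore mix catalysis with stock age.

Both stocks will contain 10 mM benzamidine. At each booking, a portion will pass through a size-exclusion column into calorimetry buffer and be run at once. This step removes the inhibitor, which would depress rates, but leaves two-chain enzyme, whose mass is essentially the precursor's.

Because the extent of protection is not established, each batch will also be measured fresh and at the final booking, inhibitor-free and at matched concentration. Several independent runs will be blank-corrected and normalised to a two-chain standard. An increase exceeding their scatter will be read as inflation from storage.

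All estimates, including those from fresh material, will be presented as upper bounds on precursor activity.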